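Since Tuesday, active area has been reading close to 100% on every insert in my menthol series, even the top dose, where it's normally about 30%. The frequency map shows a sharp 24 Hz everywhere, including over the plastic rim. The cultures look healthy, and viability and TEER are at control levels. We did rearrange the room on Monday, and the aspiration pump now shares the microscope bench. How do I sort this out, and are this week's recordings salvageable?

The pump is almost certainly shaking the microscope. Plastic cannot beat, and 24 Hz fits a motor turning at about 1,440 rpm. Vibration makes stationary pixels fluctuate, so the software counts them as active.

Record a blank or fixed insert with the pump on and then off. If the peak disappears, move the pump to the floor on a rubber pad and keep its tubing clear of the bench. If it persists, switch off other relocated equipment in turn and check the microscope's isolation. Brightness pulsing without image movement would point to lighting instead.

The recordings may be salvageable if you kept the raw movies. On copies, apply subpixel rigid registration using the rim or another stationary feature, then exclude a narrow band around 24 Hz and any harmonics before recalculating both readouts. Real beating, usually 5 to 15 Hz, should appear as a separate peak. Validate this with the same live fields recorded with the pump on and off, including a top-dose insert, and check that it leaves last week's results unchanged.

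Frequency is more likely to survive than active area. If the paired recordings disagree, exclude the affected readout from Tuesday onward and reimage, repeating the exposure where timing matters. A blank recording at the start of each session will catch any recurrence.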